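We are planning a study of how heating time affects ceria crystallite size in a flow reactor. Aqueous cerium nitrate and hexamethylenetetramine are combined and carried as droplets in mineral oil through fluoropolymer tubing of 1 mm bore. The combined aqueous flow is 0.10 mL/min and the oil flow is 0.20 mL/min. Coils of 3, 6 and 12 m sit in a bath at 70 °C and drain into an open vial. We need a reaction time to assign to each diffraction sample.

Calculated residence times fail when a stream boils, as happens when water accompanies a high-boiling reaction mixture through open coils at 120–180 °C. Steam then accelerates the droplets, which apparently helps prevent blockage but means transit must be measured. Our bath is at 70 °C, where both water and oil remain liquid. The ordinary calculation from volume and flow therefore applies.

1. We will calibrate each pump by collecting its delivery for a known time, since any flow error passes directly into the time axis.
2. We will calculate residence time as πr²L/Q, with r the inner radius, L the immersed length and Q the total flow of 0.30 mL/min. The coils hold about 2.36, 4.71 and 9.42 mL, giving about 7.9, 15.7 and 31.4 minutes.
3. We will change only the coil length, so that droplet size and mixing stay comparable. Each length will be run on three separate days, in random order, with fresh solutions.
4. We will discard the first three coil volumes, confirm that droplets are evenly spaced, and collect consecutive timed fractions on ice. Solids will be separated and washed promptly to limit further growth.
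5. We will dry and weigh each fraction and correct its mass by thermogravimetry. Recovery will be oxide mass per minute divided by the product of cerium feed concentration, cerium feed flow and 172 g/mol.
6. We will confirm the fluorite phase by diffraction, correct for instrumental broadening, and estimate crystallite size with the Scherrer equation. Electron microscopy will show whether the particles are single crystals or aggregates.
7. We will plot size against calculated residence time, treating each independent run as one replicate, and report the trend with its uncertainty.

The reactor will be used as built, with the calculated times as the sample labels.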